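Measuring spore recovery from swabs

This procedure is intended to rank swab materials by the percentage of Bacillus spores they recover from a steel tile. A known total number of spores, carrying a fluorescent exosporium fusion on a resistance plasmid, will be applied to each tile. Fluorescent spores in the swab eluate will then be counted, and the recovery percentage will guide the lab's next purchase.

Dividing fluorescent spores recovered by total spores applied can understate recovery. Plasmid-borne exosporium fusions leave some spores dark despite retained resistance, as is known in Bacillus anthracis Sterne. Other species need checking.

1. Use a single chromosomal copy with its native promoter, because integration gives dimmer but more consistent labeling.
2. Score a few hundred brightfield-selected stock spores against untagged controls, because resistance cannot supply the labeled fraction p.
3. Divide fluorescent spores recovered by p times the total applied, so that both counts cover labeled spores. Rank the swabs on that value.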